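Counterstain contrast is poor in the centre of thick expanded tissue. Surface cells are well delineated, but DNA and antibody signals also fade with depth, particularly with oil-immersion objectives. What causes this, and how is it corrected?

The likeliest cause is spherical aberration from refractive index mismatch between oil (1.52) and the gel (1.33), which dims and blurs every channel with depth.

1. Use a long-working-distance water-immersion objective, adjust its correction collar and mount the gel directly against the coverslip. Recovery of signal confirms mismatch.

2. If the centre stays dim, suspect incomplete penetration. Cut through the gel and image the cut face, where a dark core indicates a sample problem. Stain thinner pieces overnight or longer with agitation, applying NHS esters cold at about pH 6.5 before raising the pH so that they diffuse before reacting.

3. If the core is cloudy or distorted, extend monomer infiltration and denaturation.

If only oil objectives are available, section the gel and image near the coverslip. Increasing laser power restores brightness but not resolution.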